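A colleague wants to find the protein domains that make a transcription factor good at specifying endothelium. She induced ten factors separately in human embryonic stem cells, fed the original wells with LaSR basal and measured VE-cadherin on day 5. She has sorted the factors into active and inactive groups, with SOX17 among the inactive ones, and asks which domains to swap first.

Most people would start by aligning the two groups, but those labels may reflect culture conditions. Sparse replating can take SOX17 from almost no positive cells to nearly half, and changing base medium can roughly triple ETV2 conversion. Before designing swaps, she should retest every factor in LaSR basal, mTeSR and plain DMEM/F12, both undisturbed and replated on day 2 at about 18,000 cells/cm² with continued induction. Other factors may not benefit, so she should regroup them from those measurements and only then compare domains.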